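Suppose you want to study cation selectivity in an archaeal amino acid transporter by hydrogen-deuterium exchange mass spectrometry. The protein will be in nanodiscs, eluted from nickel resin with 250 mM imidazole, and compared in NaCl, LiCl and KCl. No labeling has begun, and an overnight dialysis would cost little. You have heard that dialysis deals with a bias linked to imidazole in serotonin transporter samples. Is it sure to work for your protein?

Thorough dialysis will remove free imidazole, but whether that changes your results depends on how your own protein responds in nanodiscs.

**The fault to anticipate.** Detergent-solubilized human serotonin transporter exchanges more in several regions when its K+ samples contain imidazole, yet its Na+ samples barely respond. Identical carryover can thus inflate an apparent ion effect or conceal protection. The odds favor imidazole as the agent, with some room for residual sodium or handling.

**Prevention.** Dialyze a portion of one batch into each of your three buffers before labeling. Count only the differences that remain as cation effects.

**Diagnosis, if you need it.** Label each dialyzed portion with and without pH-matched imidazole at the level dilution would leave, alongside diluted eluate. Use triplicates at two or three times. Within each salt, a gap beyond replicate error between diluted and dialyzed protein shows that preparation matters, and the add-back shows whether imidazole explains it. A clean result in NaCl cannot clear the other salts.

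With no data to repeat and little to lose, dialyze into all three buffers.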